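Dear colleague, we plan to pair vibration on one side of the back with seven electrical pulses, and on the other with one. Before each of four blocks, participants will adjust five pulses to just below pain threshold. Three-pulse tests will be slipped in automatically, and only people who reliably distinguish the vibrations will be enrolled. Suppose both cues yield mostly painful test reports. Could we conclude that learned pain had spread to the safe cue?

Most readers would wonder whether people confused the vibrations, but your screening deals with that.

My concern is that your baseline comes from a stimulus people govern, while your result comes from one they don't. Being in control and knowing what's coming probably dampen pain, and interspersed painful events may heighten it. Either would lift later reports without any learning about cues.

You would be assuming that three pulses ought to be painless, and crediting the excess to generalization. Yet both cues could produce that excess through calibration alone.

So no, you couldn't conclude that. A self-adjusted level can hurt on around three quarters of test trials, in spite of the low target and the shorter train. Four calibrations give no protection, and rising currents needn't mean that the shocks feel milder.

Keep the test stimulus identical across cues, and take each person's difference between them as your measure of conditioning. Beforehand, calibrate with a neutral vibration to −5, on a −50 to +50 scale with threshold at zero, and pilot the full sequence. If the average across cues is well above 50% painful, try −10 or two pulses, and pilot again to find out whether that is enough.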